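Why should a CT scanner misjudge calcium in a large patient? Dual-energy scans identify materials by comparing their attenuation at two X-ray energies. Software written for iodine adjusts that ratio for body size, but calcium's ratio changes less, so it is overcorrected. Any rule fitted to one class can impose that class's behaviour on another.

**Exercise**

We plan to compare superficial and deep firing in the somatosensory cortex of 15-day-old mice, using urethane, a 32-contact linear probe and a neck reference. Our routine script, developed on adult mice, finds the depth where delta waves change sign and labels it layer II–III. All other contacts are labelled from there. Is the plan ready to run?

**Solution**

Not yet, because the script converts a signal into an identity using a relationship learned elsewhere. Such conversions make new subjects resemble the old ones. Adult cortex is our iodine, pup cortex our calcium, and the pattern of synaptic currents the property assumed constant. If the pups' reversal lies deeper, deep neurons will be reported as superficial.

That is a real risk. In rat hindlimb cortex under urethane, adult waves reverse near 400 µm, but at days 14–16 they reverse gradually at 750–900 µm, in layers IV–V. The greatest negativity is in VI instead of V. The layers already have adult-like thickness; their middle-layer currents are immature.

For mice this remains a suspicion, so first record several pups across the full cortical depth. Locate the trough in 0.5–3 Hz power and confirm opposite signs on either side. Identify its layer from marked tracks, corrected for shrinkage, and give the script that age-specific assignment.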